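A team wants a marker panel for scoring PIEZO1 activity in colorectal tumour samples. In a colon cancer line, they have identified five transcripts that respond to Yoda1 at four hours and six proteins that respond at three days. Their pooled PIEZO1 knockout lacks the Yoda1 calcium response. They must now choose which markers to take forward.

Question 1. Most people would pick the largest changes. What could go wrong?

Answer. The panel might track other actions of Yoda1. Slow effects often vanish with PIEZO1 loss, but losing the calcium response cannot guarantee it.

Question 2. How should they choose?

Answer. Results differ between labs, so they should test every marker in both genotypes, keeping strong responders whose log(treated/vehicle in knockout) / log(treated/vehicle in control) is near zero. Those still need validation in tissue.

Question 3. Are persistent markers off-target?

Answer. Deciding that requires validated null clones, because pools can harbour functional cells.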